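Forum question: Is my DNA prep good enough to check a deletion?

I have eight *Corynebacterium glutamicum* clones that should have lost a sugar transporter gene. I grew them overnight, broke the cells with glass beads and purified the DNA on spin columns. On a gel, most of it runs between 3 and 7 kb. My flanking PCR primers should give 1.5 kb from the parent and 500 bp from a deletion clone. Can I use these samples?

Best answer: Yes, use them. Bead beating becomes a problem when you need long DNA from this species, as for long-read sequencing. You would then use Zymolyase with mixed detergents and DTT, which can release pieces near 20 kb, possibly thanks to protease in the enzyme preparation. Your largest product is only 1.5 kb, however, so plenty of your template molecules span it. Run your normal PCR with parental DNA and a no-template control alongside, and keep the clones that give only the 500 bp band.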